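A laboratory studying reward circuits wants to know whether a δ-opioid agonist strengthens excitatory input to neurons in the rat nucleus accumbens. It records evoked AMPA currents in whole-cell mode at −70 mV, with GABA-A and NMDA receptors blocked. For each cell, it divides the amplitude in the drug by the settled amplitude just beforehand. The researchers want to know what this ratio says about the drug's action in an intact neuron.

Let A be the current through polyamine-insensitive receptors, C the unblocked current through calcium-permeable receptors, and b the fraction blocked by polyamines. The measured amplitude is

I = A + C(1 − b).

A drug removing a fraction f of the block adds Cbf, so the ratio is

R = 1 + Cbf / [A + C(1 − b)].

Dialysis drives b towards zero. The baseline therefore climbs to A + C, and R approaches one however effective the drug is.

To preserve b, include 100 µM spermine in the pipette, even at −70 mV. Record from break-in, and confirm that the 10–15 minute mean divided by the first 30 seconds' mean is near one. Measure R after 10–20 minutes of drug.

This mechanism is inferred for δ agonists and tianeptine, mainly in mouse CA1, and findings differ among laboratories. If C is negligible, spermine should matter little, so interleave cells with and without it.

The model may not describe µ agonists, some of which only disinhibit despite intact polyamines. For those, also compare field responses with and without GABA-A blockade.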